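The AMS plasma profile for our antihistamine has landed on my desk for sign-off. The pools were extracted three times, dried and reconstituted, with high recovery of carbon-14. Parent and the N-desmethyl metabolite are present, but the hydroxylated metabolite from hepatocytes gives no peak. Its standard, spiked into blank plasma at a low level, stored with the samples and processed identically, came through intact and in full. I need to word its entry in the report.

Ordinarily I would read a missing peak as a level below detection, and that reading fails when a long workup turns the metabolite into another expected one while keeping the label. Recovery would hide the change, and I would need LC-MS of fresh, barely processed plasma to find it. Here, though, the hydroxylated standard survived the same storage and every preparation step. Had a detectable amount been circulating, it would have reached the column too. I will enter it as below the detection limit, state that limit, and sign off.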